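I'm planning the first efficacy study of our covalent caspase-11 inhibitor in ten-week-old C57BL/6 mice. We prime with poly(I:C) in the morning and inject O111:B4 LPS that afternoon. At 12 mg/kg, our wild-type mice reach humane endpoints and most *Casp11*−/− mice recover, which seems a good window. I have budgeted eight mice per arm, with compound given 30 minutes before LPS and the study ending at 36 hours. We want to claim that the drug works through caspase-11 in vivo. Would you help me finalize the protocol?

Deaths in this model arise from two LPS sensors. Poly(I:C) induces caspase-11, which detects LPS in the cytosol, while TLR4 responds to LPS outside it. At moderate doses, death can require both, even after priming. Your window shows that caspase-11 is necessary, but a pure TLR4 blocker might rescue just as well. The most important change is therefore your challenge dose.

1. Give 10 mg/kg poly(I:C) intraperitoneally, followed seven hours later by ultrapure O111:B4 LPS in PBS by the same route. Avoid Opti-MEM, whose insulin makes tiny LPS doses lethal through hypoglycemic shock requiring TLR4 and complement.

2. Titrate around 25 mg/kg in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice, using your study lot. That figure rests on limited evidence from one colony, so yours may differ.

3. Select the lowest dose at which *Tlr4*−/− mice reliably reach humane endpoints, and confirm that *Casp11*−/− mice still have an edge. Expect only about a quarter of them to survive, and resist going lower to regain your window. If no dose meets both conditions, survival cannot single out caspase-11 in your colony.

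4. Extend observation beyond 48 hours. Wild-type mice usually succumb within a day, but those without TLR4 can take two, so your cutoff could count delay as rescue.

5. Resize the groups. A selective inhibitor should at best match concurrent *Casp11*−/− controls, and distinguishing 25% survival from zero with 80% power needs roughly 25–30 mice per arm. Use your pilot's event times to size a log-rank comparison, and record body temperature too.

6. Run compound against vehicle in both wild-type and *Tlr4*−/− mice, with an inactive analog if you have one. TLR4 still hastens death at the high dose, so benefit in its absence is the decisive check.

7. Support the claim with binding or enzyme assays, because inhibiting a downstream protein such as gasdermin D could also protect.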